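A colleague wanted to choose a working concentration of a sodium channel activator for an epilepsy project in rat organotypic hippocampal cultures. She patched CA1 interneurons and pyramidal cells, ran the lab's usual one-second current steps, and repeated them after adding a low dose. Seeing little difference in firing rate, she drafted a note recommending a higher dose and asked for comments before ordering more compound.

A neuron's firing rate under sustained somatic current can stay the same while its chance of spiking to a synaptic input rises substantially. Injection probably misses amplification in the dendrites, and close to threshold a few millivolts decide whether a spike occurs. Her records therefore do not show that the dose is too low.

She should retest it with Schaffer collateral stimulation, keeping cells around −60 mV and synaptic transmission unblocked. In each cell, she should choose a shock that succeeds on four to six of ten trials at 1 Hz, then deliver that very same shock in the drug. The outcome is the fraction of successes afterward minus the fraction before, averaged across cells and compared with vehicle over an equal interval.

Pyramidal cells belong among the expected responders, alongside oriens interneurons. Intact inhibition need not prevent their increase, which matters for an epilepsy project. The supporting evidence is limited to Hm1a in acute juvenile mouse slices, so she should include 50 nM Hm1a as a reference to see whether her cultures behave similarly.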